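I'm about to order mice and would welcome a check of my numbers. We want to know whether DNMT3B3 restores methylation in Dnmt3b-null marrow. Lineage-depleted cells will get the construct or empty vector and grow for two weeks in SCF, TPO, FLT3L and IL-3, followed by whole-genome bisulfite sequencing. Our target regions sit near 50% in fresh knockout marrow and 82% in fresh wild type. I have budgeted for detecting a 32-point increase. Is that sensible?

Powering on the fresh gap is customary, but it assumes that the empty-vector cells will stay at 50%. Yours will probably climb. Dnmt3b-null progenitors still have DNMT3A and partly remethylate on their own, most likely because cytokine culture keeps that enzyme plentiful. Your budget is aimed at a larger difference than you are likely to see.

1. Lock the region list using only the fresh knockout and wild-type samples, and score it in every cultured arm. With M = 50 and W = 82, any sample's fractional correction is (sample − 50)/32.

2. Establish where the control will finish, since this drives the mouse order. Run empty vector for the whole two weeks and take its fractional correction as f. The expected control is C = M + f(W − M). If you cannot run a pilot, try f from 0.25 to 0.5, giving 58–66%, and plan for 66%. That range is only a guess.

3. Power on treatment minus C. A control at 66% leaves about 16 points even if DNMT3B3 reaches wild-type levels. At constant variance, sample size scales by 1/(1 − f)², so allow roughly four times your original number, and more for partial rescue.

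4. Harvest the arms together and report (treated − C)/(W − C), using the control you actually measure.

5. Add wild-type DNMT3A as a positive control, and test DNMT3B3 in Dnmt3a-null cells, where it should fail because it works through DNMT3A. Empty-vector cultures of that genotype should hardly move. If they gain methylation, look for reads across the deleted exons, which would reveal cells that escaped deletion.

The evidence for this drift comes from little replication in one culture system, and the mechanism is inferred. Repeat the pilot if you alter the medium or the harvest day.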